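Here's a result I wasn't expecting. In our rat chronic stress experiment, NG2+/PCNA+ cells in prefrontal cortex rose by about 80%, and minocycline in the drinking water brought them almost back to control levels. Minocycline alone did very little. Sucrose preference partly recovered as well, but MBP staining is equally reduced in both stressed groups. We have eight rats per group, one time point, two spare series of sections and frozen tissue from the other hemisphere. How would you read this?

I'd first suspect that some of the extra NG2+/PCNA+ cells are microglia. Dividing microglia can label for NG2 and stay branched without an overt lesion, and minocycline suppresses them, which could lower your count without changing MBP. A real OPC response remains possible, with minocycline acting directly or through microglia. Sucrose preference can apparently improve without MBP recovering, although one time point cannot distinguish blocked repair from delayed repair.

1. Stain one series for NG2, Iba1 and Ki67 first (PCNA also marks DNA repair). In confocal stacks from all four groups, count dividing Iba1+ cells as microglia or macrophages regardless of NG2, and nonvascular NG2+/Iba1− cells as presumptive OPCs. See which population accounts for the rise and its reversal.
2. Split the other between PDGFRα/Olig2/Ki67 to confirm OPC proliferation, and CC1/Olig2 and Iba1/CD68 to assess mature oligodendrocytes and microglia. Fewer oligodendrocytes despite more confirmed OPC proliferation would suggest stalled maturation or cell loss.
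3. Use the frozen tissue for MBP and PLP blots, plus Il1b and Tnf qPCR.

Check fluid intake records too, because minocycline in the water can alter drinking, affecting both dose and sucrose preference.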